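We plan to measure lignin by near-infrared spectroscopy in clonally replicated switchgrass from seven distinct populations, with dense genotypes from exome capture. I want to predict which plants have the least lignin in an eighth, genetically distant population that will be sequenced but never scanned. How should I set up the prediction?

Adjust lignin for design effects without centring populations, compute genomic relationships across all eight, and run genomic BLUP with the intercept as its sole fixed effect. Ancestry covariates look harmless under random cross-validation, yet damage ranking inside an unseen population. Expect a population factor to lower the correlation with phenotypes by roughly 0.05, while principal components occasionally lower it by 0.4.

Because laboratories' findings differ, test all three versions, omitting each scanned population in turn and scoring within it. Keep the simplest unless another consistently beats it.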